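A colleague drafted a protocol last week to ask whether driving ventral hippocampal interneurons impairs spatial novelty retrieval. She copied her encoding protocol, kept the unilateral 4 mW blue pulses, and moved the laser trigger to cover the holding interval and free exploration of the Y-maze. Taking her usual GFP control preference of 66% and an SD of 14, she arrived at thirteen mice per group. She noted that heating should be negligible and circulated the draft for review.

The arithmetic is correct, but the 66% cannot be assumed for this protocol. Mice without opsin can behave normally after illuminated sampling and yet divide their time evenly between the goal arms when the same light covers the delay and test. Her comparison could have nothing left to measure.

Low heating does not settle the matter. The suspected cause is visible flashing that competes with brief, unrewarded exploration. The evidence is narrow, distraction has not been tested directly, and the contributions of delay and test light are unknown. She should check on her own rig and revise as follows.

1. Replace 66% with a provisional 50–55%.
2. Shield the ferrule connection and headcap, and expose the mice to the flashes away from the maze beforehand. She should not assume that this solves the problem.
3. Run tethered GFP mice with the laser off, on during sampling, and on during the delay and test. She can use different animals or counterbalance sessions several weeks apart. The main experiment should wait until the third condition is clearly above 50%.
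4. Recalculate from that condition. The expected gap is D = f × (control mean − 50), with f the share of preference that stimulation removes. Each group needs about 16 × SD²/D² mice for 80% power at two-sided 5%. With her SD, total abolition and controls at 55%, that is about 126 mice, nearly ten times her proposal.
5. Redesign if preference stays near chance. Sample-phase light addresses encoding only. Novel-object recognition or rewarded T-maze alternation can accommodate light at retrieval, although each probes somewhat different processes.
6. Specify that final controls will be tested against 50%, schedule by schedule, before any group comparison. If every group is at chance, she must report a failed assay that leaves retrieval neither shown to be impaired nor shown to be spared.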